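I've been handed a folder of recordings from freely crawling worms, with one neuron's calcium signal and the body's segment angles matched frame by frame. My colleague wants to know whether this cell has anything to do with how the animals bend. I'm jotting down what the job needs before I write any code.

I could collapse each frame into one bending score, but what if the worm swaps turning for undulation when the cell is active? The score might barely move. Without a preferred side or phase, signed and phase analyses could miss that too.

So I need two amplitudes. I'll take principal components of wild-type postures covering straight travel and turns, then rebuild every frame from the top two eigenworms. That gives me undulation, and everything left over is turning. Adding absolute angles along the body gives each one's size. Four components should explain roughly 85% of the variance or more, and my reconstruction should show travelling waves.

Next I'll remove reversals and pauses, which can bring their own calcium signals, and average each amplitude around the remaining peaks. I'll try windows of one to two seconds, even if whole-recording correlations look negligible.

The neural evidence for this approach rests on a single cell type, so I won't assume cancellation here. I'll check any effect across animals, against shifted traces, and with a calcium-insensitive fluorophore.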